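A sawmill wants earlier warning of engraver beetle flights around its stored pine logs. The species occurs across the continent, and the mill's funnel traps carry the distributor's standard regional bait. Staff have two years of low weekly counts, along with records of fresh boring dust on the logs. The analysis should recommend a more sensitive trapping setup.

Denser trapping would leave the bait unquestioned, yet even established regional lures can miss the local pheromone. Eastern spruce beetles, for instance, can be several times more catchable with their own blend, which omits the customary frontalin. We will therefore profile volatiles from the mill's beetles, formulate blends accordingly, and test leaving out the classic attractant. Candidates and the current bait will share randomized complete blocks and identical host terpenes. Because the benefit for this species is unknown, we will switch only if a count model allowing for blocks and overdispersion shows higher catches.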